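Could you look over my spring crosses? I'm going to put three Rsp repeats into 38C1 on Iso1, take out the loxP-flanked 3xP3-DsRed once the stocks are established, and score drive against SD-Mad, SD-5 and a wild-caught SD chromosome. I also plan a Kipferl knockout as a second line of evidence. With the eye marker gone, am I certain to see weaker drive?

Expect it with SD-Mad, but not across the board. The cassette conceals this insert's effect on SD-Mad despite elevated small RNAs, and deleting it uncovers weaker drive with less than a doubling of those RNAs. SD-5 stays unchanged after deletion. Your wild chromosome could go either way.

Recover two or three separate Cre excisions and genotype each for loss of DsRed and retention of the repeats. Bring them into one background along with the marked allele and a parental chromosome that has also been through Cre. Include an empty, unmarked insertion, as the Rsp insert costs the cluster roughly a fifth of its output. Score them all against each haplotype, and sequence testes to establish the dose.

The Kipferl arm is less secure. The knockout weakens SD-Mad and roughly doubles testis Rsp transcripts, but transcripts are not small RNAs, and a modest piRNA increase in testes is neither demonstrated nor excluded. Use it only if replicate testis libraries from your experimental genotype show one.

Go ahead with the excisions, make SD-Mad your primary test, and report any null for that haplotype and dose alone.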